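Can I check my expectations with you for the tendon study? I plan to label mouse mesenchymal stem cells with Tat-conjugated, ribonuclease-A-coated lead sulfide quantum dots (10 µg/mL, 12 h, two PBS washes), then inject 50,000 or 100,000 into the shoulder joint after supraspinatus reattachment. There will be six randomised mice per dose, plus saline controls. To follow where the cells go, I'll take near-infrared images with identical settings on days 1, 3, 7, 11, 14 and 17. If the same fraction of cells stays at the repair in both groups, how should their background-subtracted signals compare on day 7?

Let's start with what the camera sees. Signal depends on the number of dots at the repair, their brightness and how much light escapes through the tissue. Both groups get the same labelling, so we start with the same average load per cell. With equal retained fractions, we have twice as many dots in the higher-dose group. Cell division shares those dots among daughters without changing the total, provided they stay in the region.

Could optics bend that relationship? Any quenching among dots packed inside a cell should be the same at both doses, as should attenuation through the shoulder. To compress the ratio, the extra cells would have to absorb a substantial share of the light, which is unlikely with such a small deposit. Tissue autofluorescence is low at lead sulfide emission wavelengths, and our saline animals measure that background.

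Now we ask whether dots could leave the cells and label their neighbours. Tat-delivered dots are largely held in intracellular vesicles and do not diffuse across membranes, so extensive leakage from living cells is unlikely. Dying cells can pass their label to macrophages, but a similar fractional transfer in both groups preserves the ratio. To erase the difference, the higher dose would have to keep only half as much label per injected cell, and nothing here suggests that. Even with no surviving donor cells, though, locally retained dots could still glow, so a claim about survival would need an independent donor marker.

On day 7, we should expect the 100,000-cell group to give about twice the background-subtracted signal of the 50,000-cell group, using integrated intensity over matched regions in unsaturated images. Both may be dimmer than on day 1, but the ratio should stay near 2:1 while both remain clearly above background.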